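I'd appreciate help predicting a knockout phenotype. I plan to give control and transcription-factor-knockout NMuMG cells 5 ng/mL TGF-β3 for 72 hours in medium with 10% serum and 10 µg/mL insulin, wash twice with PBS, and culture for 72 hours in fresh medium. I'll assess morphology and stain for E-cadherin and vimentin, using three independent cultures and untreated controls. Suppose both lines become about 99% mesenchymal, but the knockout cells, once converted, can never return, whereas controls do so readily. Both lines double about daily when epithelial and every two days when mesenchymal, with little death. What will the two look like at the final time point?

The unconverted 1% of knockout cells will divide faster than the rest, so could they overgrow the culture and mimic reversion? In 72 hours they expand eightfold, while the mesenchymal cells expand about 2.8-fold. That gives roughly 8 epithelial cells for every 280 mesenchymal ones, or about 3%. Reaching half the culture would take around two weeks.

The lines will therefore look clearly different. Controls will be largely cobblestone sheets with junctional E-cadherin and low vimentin, approaching the untreated cultures and probably denser than the knockouts. Knockouts will remain about 97% mesenchymal, with elongated shapes, strong vimentin, little junctional E-cadherin and only occasional small epithelial islands.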